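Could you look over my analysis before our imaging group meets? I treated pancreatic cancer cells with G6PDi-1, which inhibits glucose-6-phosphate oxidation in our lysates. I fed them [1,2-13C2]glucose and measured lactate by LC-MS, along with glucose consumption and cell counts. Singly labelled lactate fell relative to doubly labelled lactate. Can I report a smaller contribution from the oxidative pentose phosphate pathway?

A ratio taken straight from raw peaks would overstate singly labelled lactate, because some carbon-13 occurs naturally. Correct for that, and your reading should be sound.

I would hesitate if you had used FDG. G6PD inhibitors can increase its uptake and oxidised metabolites despite blocking glucose-6-phosphate oxidation, which calls for fluorinated-substrate assays and separate G6PD and H6PD knockdowns. Findings differ among labs, so check that locally if you ever switch tracers. Your label is on native glucose, however, and yields the very substrate you assayed. You can proceed normally.

1. Apply the natural-abundance correction, and confirm that labelling had levelled off.
2. Compute M+1/(M+1 + M+2) for each culture. Passage through the oxidative branch removes one labelled carbon, while direct glycolysis keeps both.
3. Compare drug with vehicle across biological replicates, and show glucose consumption per cell alongside.

If the corrected index drops, report that relatively less glucose reached lactate through the oxidative branch. Describe it as a relative measure, since it misses pentoses retained for nucleotide synthesis.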